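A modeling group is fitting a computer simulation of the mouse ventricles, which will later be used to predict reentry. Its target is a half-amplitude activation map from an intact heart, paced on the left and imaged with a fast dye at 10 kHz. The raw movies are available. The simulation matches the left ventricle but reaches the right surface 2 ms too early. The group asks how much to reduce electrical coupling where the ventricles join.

**1. Why might coupling need no reduction?**

The target itself may be late. Right ventricular pixels often show a rapid rise and then a slower one, probably from septum beneath the thin wall. The added amplitude postpones the halfway crossing by roughly the size of this mismatch. Fitting it could create a false conduction barrier and distort the reentry predictions.

**2. What should happen before refitting?**

The group should map upstroke shapes from lightly filtered movies and see whether two-phase rises coincide with the mismatch. It should then rebuild the whole map from Savitzky–Golay derivative peaks, taking the shortest stable window and ensuring that each peak marks the early, fast component. Subtracting this map from the original shows where the criterion matters.

**3. Should a remaining 1 ms mismatch be fitted?**

It should not be fitted yet if those pixels have two phases, because derivative timing leaves around half the bias. That fraction is too poorly established to use as a correction. The group should report both maps and seek unipolar electrograms, timed at their steepest fall, before adding a barrier.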